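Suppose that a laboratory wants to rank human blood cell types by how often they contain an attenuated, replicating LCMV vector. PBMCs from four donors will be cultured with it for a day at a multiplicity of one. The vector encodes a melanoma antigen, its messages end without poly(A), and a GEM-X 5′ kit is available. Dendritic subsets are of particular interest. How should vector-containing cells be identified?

Begin with the apparent mismatch between tool and target: the molecule sought lacks the structure that the tool is designed to recognise. This makes detection uncertain without ruling it out. Recognition can occur at unintended sites, and only experience with the system shows whether that happens enough to be useful.

The tool here is oligo-dT. A worker who reasoned from the tail alone would predict almost no LCMV signal and begin an unnecessary primer project. The supplied primer actually detects vector RNA in roughly a third of monocytes, against about one B cell in a hundred and still fewer T cells. Priming inside the RNA may be responsible.

The solution is to keep the chemistry and enlarge the reference. Enrich HLA-DR-positive cells, expecting only dozens of each dendritic subset per 3,000 cells, and sequence at least 30,000 reads per cell. Enter NP, GP, L, Z and the antigen's coding sequence as annotated genes, then align everything, including mocks. Score a cell as positive when any vector gene appears, using a stricter cutoff if lymphocytes and empty droplets carry appreciable signal. Finally, divide positives by total cells within each donor and type, and rank those fractions.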